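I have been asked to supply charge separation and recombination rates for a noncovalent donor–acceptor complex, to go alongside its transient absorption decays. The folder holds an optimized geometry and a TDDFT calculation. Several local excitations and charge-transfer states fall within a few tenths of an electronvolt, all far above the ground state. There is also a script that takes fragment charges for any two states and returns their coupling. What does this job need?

My instinct is to trust the script for recombination, since the ground state is so distant. But it evaluates the two-state fragment charge difference formula, |V| = |ΔE Δq₁₂|/√[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²]. Mixing with neighboring excitations contaminates Δq₁₂, and the gap multiplies that error. Recombination couplings could come out 30 to 100 times too large, even for fairly pure states, putting rates off by three or four orders of magnitude. Separation couplings should move only about threefold at most, either way.

So I need the multistate version, with the ground state included. I will build the donor-minus-acceptor charge matrix Δq over it and every low excitation, bright ones too. After diagonalizing, I will sort the eigenvectors into neutral (near 0) and charge-transfer (near ±2) blocks, transform the Hamiltonian, and rediagonalize within each block. The elements between blocks are my couplings.

Other labs report mixed results, so I must check whether this matters here. I will add states until recombination settles, then compare rates from both treatments with our decays.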